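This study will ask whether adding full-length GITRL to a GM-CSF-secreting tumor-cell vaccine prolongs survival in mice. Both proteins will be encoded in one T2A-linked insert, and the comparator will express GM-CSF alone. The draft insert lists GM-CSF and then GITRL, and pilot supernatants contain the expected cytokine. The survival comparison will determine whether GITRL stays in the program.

Construct qualification will precede animal allocation. A type II ligand translated after a secreted protein and 2A may be nearly absent from the surface despite normal cytokine output. With the draft insert, a null survival result could therefore be mistaken for evidence that GITRL is ineffective.

The primary candidate will instead be GITRL–T2A–GM-CSF, with the ligand's native anchor and the cytokine's own signal peptide. We accept the remnant on GITRL. Because this preference is unconfirmed for our pair, both orders will be compared with cotransfected plasmids at matched total DNA mass.

The qualification endpoints, at about 48 hours, will be the percentage of intact cells staining for GITRL and the GM-CSF concentration by ELISA. Loss of either will disqualify a design. Weak activity in immune-cell co-culture will prompt an immunoblot for uncleaved product, but will not by itself exclude a well-expressed candidate.

Survival will then be compared by log-rank test, with a hazard ratio and confidence interval. Conclusions about GITRL will require verified display, and a nonsignificant difference will not be reported as equivalence.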